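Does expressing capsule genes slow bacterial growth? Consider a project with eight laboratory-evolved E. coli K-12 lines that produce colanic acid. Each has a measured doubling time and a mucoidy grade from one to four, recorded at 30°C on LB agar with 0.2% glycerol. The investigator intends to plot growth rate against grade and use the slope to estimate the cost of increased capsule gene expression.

The slope is meaningful only if the horizontal axis measures expression, and these grades may not. Sliminess can largely reflect shedding, so a highly expressing line with anchored polymer may land at the low end. A real cost could then disappear or look like a benefit. Replace the grades with transcript measurements as follows.

1. Grow the lines and their ancestor at 30°C in LB with 0.2% glycerol. Sample exponential and stationary phases, because the order can change.

2. Before harvesting, spin 1 ml at 3,300 × g for 10 minutes. Divide mid-depth turbidity by starting turbidity. Persistent cloudiness suggests anchored capsule, and those cells must be kept in the sample. Exclude viscosity by checking that resistance survives dilution and that added wild-type cells pellet normally.

3. Measure *wza* by RT-qPCR, with *rprA* as a second Rcs readout. Calculate ΔCt as target Ct minus 16S rRNA Ct, then subtract the ancestor's ΔCt. With efficient primers, relative expression is 2^(−ΔΔCt).

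4. For total polymer, boil whole culture for 15 minutes, clarify, digest nucleic acids and protein, and dialyze. Assay fucose against standards by the sulfuric acid and cysteine reaction near 400 nm.

5. For shed polymer, spin an unboiled aliquot at 15,000 × g for 30 minutes and process only the clear top zone. Avoid filters, which can retain free polymer. Divide cell-free fucose by total fucose to obtain the shed fraction. The remainder is cell-associated.

6. Confirm that deleting *wcaJ* or *rcsB* removes both mucoidy and resistance to pelleting.

Now plot growth rate against exponential-phase *wza* expression, remembering that other mutations in evolved lines can also affect growth. Reversing the grades is no shortcut. The evidence is narrow, broth may differ from agar, and it is unproven that strong activation causes anchoring. Comparing grades with transcripts and shed fractions will show what the grades track in these lines.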